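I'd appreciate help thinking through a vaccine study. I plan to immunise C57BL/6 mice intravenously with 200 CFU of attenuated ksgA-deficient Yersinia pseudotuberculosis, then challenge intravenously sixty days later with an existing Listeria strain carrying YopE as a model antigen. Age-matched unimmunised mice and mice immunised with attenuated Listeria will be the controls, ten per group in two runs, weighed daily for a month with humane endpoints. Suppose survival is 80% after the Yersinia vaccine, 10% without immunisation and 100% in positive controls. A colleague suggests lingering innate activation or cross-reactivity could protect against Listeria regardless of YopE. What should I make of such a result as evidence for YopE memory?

Besides supplying YopE, the live vaccine delivers lipopolysaccharide and other stimuli to the spleen and liver, the same organs that capture intravenous Listeria. Activated macrophages can restrict Listeria regardless of antigen, so the colleague's mechanism is real. It is strongest during infection and shortly afterwards, however. To explain this result, it would have to raise survival from 10% to 80% two months after a small, attenuated inoculum. That is unlikely once the vaccine has cleared, although some modest innate training could remain. Persistent infection is the main way it could stay large, and culturing spleen and liver from a few spare vaccinated mice at day sixty would check that.

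The vaccine also supplies many other antigens. Yersinia and Listeria are only distantly related, so chance cross-reactivity would have to be unusually potent to rescue most animals. By comparison, YopE is deliberately shared and contains a strongly dominant CD8 T cell epitope in C57BL/6 mice. Listeria delivers antigen into the host cytosol and is controlled well by CD8 memory, making YopE much the likelier link.

The injection vehicle, traces of culture medium and handling can cause inflammation or stress, but these last days and should be irrelevant by challenge. Age matching covers the intervening time. The Listeria-immunised group shows that immunity can overcome the challenge, although its protection draws on many antigens and says nothing about YopE specificity.

Survival of 80% against 10% would therefore be good evidence of durable protection, most plausibly from YopE-specific memory, and the study is reasonable as planned. Neither alternative is likely to account for an effect that large at sixty days. A formal claim of YopE dependence would be secured by challenging vaccinated and unimmunised mice with matched Listeria lacking YopE, where the expected result is little or no protection.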